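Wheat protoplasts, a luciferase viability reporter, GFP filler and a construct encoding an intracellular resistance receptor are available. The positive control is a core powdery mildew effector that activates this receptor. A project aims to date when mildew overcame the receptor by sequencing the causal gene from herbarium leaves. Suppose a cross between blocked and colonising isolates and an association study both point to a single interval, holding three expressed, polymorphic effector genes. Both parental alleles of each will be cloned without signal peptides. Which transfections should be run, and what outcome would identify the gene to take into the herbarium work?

Removing the signal peptides keeps the effectors in the cytoplasm, where they can meet the receptor. GFP filler equalises the DNA load. Luciferase falls with any toxicity or loss of expression, but matched wells without receptor will separate that from recognition.

The positive control does more than show that the assay works. It is a core effector, so the colonising parent presumably carries it too, and it activates this very receptor. How does that isolate grow? Its copy could be altered or silent, but then I would expect the trait to map to that gene, and nothing says it is among the three. If it lies elsewhere, the interval may well encode a suppressor that masks its recognition. Testing each candidate with the receptor alone would then give six negatives, because a suppressor would have nothing to suppress. A second recognised effector remains possible, so the transfections should cover both explanations.

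I would run each of the six alleles in three settings: alone, with the receptor, and with the receptor plus the core effector. Every well gets luciferase and filler to the same total DNA, using protoplasts that lack the resistance, across independent preparations. The references are filler only, receptor only, core effector only, and receptor plus core effector. That last pair should be dosed for clear but submaximal killing, since overwhelming activation could hide rescue. An added construct might also rescue by competing for expression, but the matched GFP and the other parental allele give me comparisons for that.

If a blocked parent's allele lowers luciferase only with the receptor, and its counterpart does not, that identifies a conventional avirulence gene, and the event to date is its escape from recognition. The outcome I think more likely is that one colonising parent's allele restores luciferase in the presence of receptor and core effector, while the blocked parent's allele rescues weakly or not at all, and neither raises the signal alone. The gene showing that pattern goes into the herbarium work, to date the appearance and spread of its suppressing allele.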